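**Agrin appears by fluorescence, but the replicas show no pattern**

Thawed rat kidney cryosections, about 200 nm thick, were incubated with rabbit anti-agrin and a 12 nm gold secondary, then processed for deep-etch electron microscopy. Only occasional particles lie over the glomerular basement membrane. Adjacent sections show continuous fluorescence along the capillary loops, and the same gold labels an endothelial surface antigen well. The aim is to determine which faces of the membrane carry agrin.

**Likely cause:** The fluorescence shows that the primary binds, and the surface control shows that the gold works. The conjugate is probably too bulky to enter the cross-linked matrix efficiently, so a fresh vial is unlikely to help.

**Remedy:** Insert unconjugated goat anti-rabbit IgG after the primary, and switch to gold directed against goat IgG. This bridge may reach hidden primaries and multiply the sites available to the gold. Start with new sections, at room temperature unless otherwise specified.

1. Treat mounted sections with 4% paraformaldehyde for 20 minutes. Wash, then quench using 50 mM glycine in PBS.
2. Block overnight at 4°C with 2% IgG-free BSA in PBS. Exclude goat serum and bovine IgG, which the new conjugate can bind.
3. Apply anti-agrin in blocker overnight at 4°C. Wash in three changes of PBS, each lasting 20 minutes.
4. Apply the bridge, initially trying two to three hours at the concentration used for the fluorescent secondary. Wash as before.
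5. Apply 12 nm anti-goat gold, diluted about 1:15 in blocker, for two hours.
6. Wash in three 10-minute changes of PBS and fix in 2% glutaraldehyde.

**Verification:** Adjust the bridge concentration using particles per micrometer of membrane, judged against no-primary and no-bridge sections. Retain the surface control and a two-layer section, since the evidence for improvement is only qualitative and the mechanism is unproven. Where available, super-resolution fluorescence on identically prepared sections provides an independent check of the distribution.

**Limits:** The extra antibody can move particles up to roughly 10–15 nm farther from the epitope. The two faces of the membrane are far enough apart to tolerate this, whereas features separated by 10–20 nm are not. Bridging cannot reveal epitopes that the primary never binds.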